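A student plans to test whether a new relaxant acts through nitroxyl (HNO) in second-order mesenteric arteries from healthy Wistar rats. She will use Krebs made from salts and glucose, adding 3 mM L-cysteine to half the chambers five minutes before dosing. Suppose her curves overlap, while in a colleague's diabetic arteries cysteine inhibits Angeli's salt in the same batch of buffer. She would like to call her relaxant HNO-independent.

Question 1. What would that quick conclusion get wrong?

It would mistake an inconclusive test for a negative one. Her buffer has no chelator, and under those conditions cysteine fails to inhibit even Angeli's salt, a known HNO source, in healthy rat mesenteric arteries. Diabetic arteries retain the inhibition, for an unknown reason, so her colleague's control cannot vouch for her experiment.

Question 2. How should she redesign it?

She should include EDTA, which restores cysteine's inhibition of Angeli's salt in healthy arteries of this type. About 26 µM is a conventional first choice, open to adjustment. Alongside her relaxant, she should run full Angeli's salt curves with and without 3 mM cysteine, using her own rats and the new buffer.

Question 3. How should she interpret the new curves?

Either a rightward shift or a depressed maximum is inhibition. For her relaxant, that would favour HNO involvement without settling it. She should report evidence against HNO only if cysteine inhibits Angeli's salt and leaves both features of her relaxant's curve unchanged.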